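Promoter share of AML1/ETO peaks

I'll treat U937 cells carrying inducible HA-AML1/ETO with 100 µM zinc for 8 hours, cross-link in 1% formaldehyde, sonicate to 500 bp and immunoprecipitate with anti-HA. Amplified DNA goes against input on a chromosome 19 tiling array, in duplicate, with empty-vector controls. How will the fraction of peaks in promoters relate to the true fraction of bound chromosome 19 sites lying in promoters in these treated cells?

The peak fraction will track the true fraction if promoter and non-promoter sites have similar chances of being detected. A chromosome tiling array covers introns and intergenic DNA as well as promoters, so both classes are sampled, and 500 bp fragments give adequate resolution for promoter windows a few kilobases wide.

One concern is that zinc induction could produce enough fusion protein to occupy weak sites outside promoters. That could matter when extrapolating to leukaemic cells with native expression. However, you are asking about these treated cells, where any such sites really are bound and belong in the true fraction. Overexpression therefore doesn't itself create a discrepancy.

Unequal detection is the more relevant concern. Open promoter chromatin shears and is recovered readily, and tiling arrays omit repeats, which are plentiful on chromosome 19. Both can favour promoters, while poor amplification of GC-rich DNA can work against them. Input normalisation and the empty-vector comparison remove much of the shearing and nonspecific recovery bias, and enriched fragments often extend from short repeats into unique, probed sequence. As a rough illustration, if the true share were 25% and you detected promoter sites 1.3 times as efficiently, you would observe 30%. Making that minority appear to be half would take a threefold advantage, and nothing here suggests one that large.

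I would expect your promoter share of peaks to be a reasonable estimate of the true share on chromosome 19 in these cells, perhaps a few percentage points high, with the weakest sites underrepresented. Use a fixed promoter definition, and judge enrichment against the fraction of probed sequence that meets it. Because chromosome 19 is unusually gene-dense, keep the percentage specific to that chromosome.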